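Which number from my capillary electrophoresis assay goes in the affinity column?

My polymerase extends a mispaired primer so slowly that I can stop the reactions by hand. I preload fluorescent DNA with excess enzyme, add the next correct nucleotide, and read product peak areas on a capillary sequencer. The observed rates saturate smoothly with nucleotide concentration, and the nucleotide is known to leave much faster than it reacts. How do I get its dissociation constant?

You need a separate binding measurement. Your peak areas give a half-saturation point, K½, which on its own should be reported as Km. Fast release suggests that it should equal the net Kd, yet it can be several times to over ten times higher. A second nucleotide may bind weakly and accelerate chemistry, so that rates keep climbing after the active site fills while the curve still looks hyperbolic.

1. Put a fluorescent reporter on the fingers domain and confirm that activity and fidelity survive. Use DNA whose label will not interfere.

2. Prevent reaction with a dideoxy primer, with DNA in excess over enzyme. Titrate nucleotide from far below K½, correct for dilution and inner-filter absorption, and fit the net Kd. Comparing this with K½ is the key test.

3. Follow binding by stopped-flow from tens of micromolar to several millimolar at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen. Here [N] is nucleotide concentration, Kground is the dissociation constant before closure, and kclose and kopen are the closing and opening rate constants.

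4. Measure release by trapping free nucleotide with excess unlabelled enzyme on extendable DNA. The rate should match kopen, and Kground/(1 + kclose/kopen) should match your titration.

5. Repeat the stopped-flow series to completion with a normal 3′-OH primer, and collect quenched samples under identical conditions. This exposes dideoxy artifacts.

6. Fit all raw data globally by numerical integration, sharing constants between primers only where justified. Start simple. Extra equilibrated conformations cannot explain a persistent gap, so try a nucleotide-activated branch if one remains. Check every parameter with confidence contours.

7. Calculate that branch's share of product at each concentration, since it may matter mainly above physiological levels.

List Kground, net Kd and K½ separately, naming the primer. Support for the second site is limited to fitting for one polymerase and one mismatch, so let your own comparison decide.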